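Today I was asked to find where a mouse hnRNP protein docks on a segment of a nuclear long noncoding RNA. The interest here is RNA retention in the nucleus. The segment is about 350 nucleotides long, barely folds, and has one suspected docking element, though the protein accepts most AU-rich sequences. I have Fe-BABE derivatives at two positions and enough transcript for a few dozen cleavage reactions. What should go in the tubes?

Above all, I should add nuclear extract to 9% and supply roughly tenfold more conjugate than RNA. With only two pure components, this undemanding protein could nick every AU patch and bury the docking element in background. Other nuclear proteins would probably take up those patches, which may matter more than the radicals they absorb.

That means 0.1 µM transcript, 0.9 or 1.2 µM conjugate, and a splicing-competent preparation. I'll keep the accompanying 1 mM ATP and 20 mM creatine phosphate, though their importance is untested. Our reticulocyte lysate won't substitute, since its catalase would remove the peroxide.

Binding gets 30–45 minutes at 30°C. Once the samples are cold, cleavage gets ten minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂. I'll express normalized bands relative to mock-conjugated cysteine-free protein in an identical mix, looking for at least a doubling.

I'm extrapolating from thin, qualitative evidence on one pre-mRNA. I'll therefore titrate both with and without extract, choose by reproducible ratios, and confirm using a docking-element mutant.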